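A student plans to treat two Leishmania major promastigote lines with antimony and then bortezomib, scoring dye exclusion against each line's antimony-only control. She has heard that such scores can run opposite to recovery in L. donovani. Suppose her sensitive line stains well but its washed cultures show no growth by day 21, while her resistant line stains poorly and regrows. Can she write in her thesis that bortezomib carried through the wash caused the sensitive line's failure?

Question 1. Can she give carry-over as the cause?

No. In L. donovani, a sensitive line can keep near-control staining yet mostly fail to regrow in three weeks, while an apparently dead resistant line recovers. Residual drug is one candidate for delaying the sensitive cells, but they might instead have lost the capacity to divide. Her supposed result fits both.

Question 2. Can she attribute the reversed ranking to the controls?

She can call that a likely contributor in L. donovani, where the resistant control multiplies and the sensitive one stays arrested. She should take absolute viable counts to see whether her L. major controls differ in the same way.

Question 3. What should she do and write?

She should keep negative cultures for six to eight weeks. She should also count viable treated and control cells, wash thoroughly, plate limiting dilutions and compare regrowth per viable cell weekly over that period. Catching up would show delay without identifying its source. For now, she should report each line's fraction of cultures regrown by day 21 and assign no cause.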